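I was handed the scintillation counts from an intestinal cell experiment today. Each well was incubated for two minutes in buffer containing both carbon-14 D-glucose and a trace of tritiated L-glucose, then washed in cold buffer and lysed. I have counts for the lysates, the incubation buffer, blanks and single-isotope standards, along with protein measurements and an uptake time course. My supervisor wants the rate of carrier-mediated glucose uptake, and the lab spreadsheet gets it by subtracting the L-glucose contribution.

Before trusting the spreadsheet, I want to be clear about what that subtraction removes. L-glucose can mislead when a separate group receives a large dose as the sole osmotic control for a biological response. It shares D-glucose's reactivity and may produce the response itself, so subtracting it can erase a real glucose effect. In that design I would want equimolar sorbitol from the outset.

These two labels were in the same buffer, on the same cells, and the L-glucose was only a tracer. There is no osmotic difference between groups to explain, and I am counting where molecules went. L-glucose marks leftover buffer and passive entry, which are exactly what I want removed. A sorbitol group would add nothing, so I will use the standard correction.

First, I will subtract the blanks and convert counts to disintegrations per minute, allowing for counting efficiency and using the single-isotope standards to correct spillover between channels.

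Second, I will divide each lysate's tritium activity by the tritium activity per microliter of buffer. That gives the equivalent volume of buffer carried along without the help of a transporter.

Third, I will multiply that volume by the carbon-14 activity per microliter of buffer and subtract the product from the lysate's carbon-14 activity. This scaling matters because the two labels need not have been equally radioactive.

Fourth, I will divide the remainder by the specific activity of D-glucose in the buffer to obtain picomoles. Dividing again by the protein content and by two minutes gives picomoles per milligram per minute.

Fifth, I will check on the time course that two minutes falls within the linear phase, then average the wells within each independent culture and calculate a confidence interval across cultures.

If the spreadsheet follows those steps, I can send its answer to my supervisor as the carrier-mediated uptake rate.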